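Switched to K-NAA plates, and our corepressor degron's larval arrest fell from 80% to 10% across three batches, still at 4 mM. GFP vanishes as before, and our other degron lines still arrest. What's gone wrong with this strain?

Probably nothing. If you switched from IAA, my best bet is the change of auxin. The two can give different phenotypes at the same dose, and which is stronger depends on the target, so neither GFP loss nor your other lines can predict it. The reason is unclear, but K-NAA may leave enough protein for growth, below detection or in cells you haven't imaged.

Plate synchronized worms on no drug, ethanol alone, 4 mM K-NAA, K-NAA plus your old ethanol concentration, and the old IAA recipe, using one bacterial batch and TIR1-only controls throughout.

If only IAA restores arrest and the controls are healthy, use IAA for this strain and report both results. Weak arrest on K-NAA doesn't cancel your original result. If you need K-NAA, compare residual protein by western blot and try exposing the mothers from L4. If adding ethanol restores arrest, the phenotype depends on both depletion and solvent. If the old recipe also fails, thaw an earlier stock, since yours may have picked up a suppressor.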